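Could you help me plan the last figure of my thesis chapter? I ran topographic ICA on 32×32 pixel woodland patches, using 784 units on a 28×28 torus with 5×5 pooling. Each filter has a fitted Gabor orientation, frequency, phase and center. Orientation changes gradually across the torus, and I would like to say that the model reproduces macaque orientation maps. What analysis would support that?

The deciding figure is orientation plotted in image coordinates. Macaque cortex maps the visual field smoothly, whereas your torus groups units by energy correlations and preserves position only locally. Its domains will probably overlap and disappear in the image.

1. Keep filters with mean absolute fitting error at most 12.5% of their range.
2. Scatter their centers across the 32×32 patch, using a 180° color wheel and no smoothing. Show the torus alongside for comparison.
3. Form K equal orientation ranges for K = 4, 5 and 6. For a class of M units, use about M equal spatial bins, so 14×14 suits 190 units.
4. With B bins holding fractions p, calculate D = Σ p log(pB), counting empty bins as zero. Find its percentile among 10,000 uniform random placements of M points.
5. Read ordinary or low values as evidence against your claim. Trust high values only if they also stand out from orientation shuffles with centers fixed.
6. Confirm that you can detect synthetic domains with your unit count, patch size and realistic positional scatter.

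Compare spacing with macaque only if clustering survives. Good coverage cannot rescue the claim, because scrambled maps have it too.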